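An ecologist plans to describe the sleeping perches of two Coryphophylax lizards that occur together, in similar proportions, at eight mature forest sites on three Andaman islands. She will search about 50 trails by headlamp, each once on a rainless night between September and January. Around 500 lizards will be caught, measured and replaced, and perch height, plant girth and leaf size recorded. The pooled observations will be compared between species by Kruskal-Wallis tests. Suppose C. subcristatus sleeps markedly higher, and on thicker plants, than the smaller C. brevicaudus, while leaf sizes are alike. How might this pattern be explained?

Headlamp surveys of sleeping perches are best established for diurnal lizards such as anoles and chameleons. They rely on animals sleeping exposed on vegetation, within sight, and staying put until the perch is noted. Coryphophylax are diurnal agamids that sleep on understory plants, so they fit those requirements well. Some high sleepers could be missed, but that would most likely trim the upper range of C. subcristatus and understate the gap. Creating a false difference would take many unseen C. brevicaudus high in the vegetation, which is implausible for a small, short-tailed lizard active near the forest floor.

The rank test, in turn, relies on independent observations from comparably sampled groups. Searching each trail once makes repeat captures unlikely, but pooling could mislead if vegetation differs among islands. To manufacture a marked difference, however, one species would have to come disproportionately from sites with taller, thicker plants. Here both occur together in similar proportions, all in mature forest, so site differences affect both samples about equally and mainly add scatter. The gap may vary among islands, and a subtle leaf difference could be blurred, but pooling is unlikely to have produced the pattern.

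The result is therefore best read as a real difference in sleeping perches, most simply explained by body size and climbing habit. The heavier, more arboreal C. subcristatus needs stronger support, while C. brevicaudus can use low, slender plants near its daytime habitat. Taller plants are generally thicker, so height and girth probably reflect one choice. Each species may be using plants that bear its weight yet shake when a predator climbs them, and similar leaf sizes fit a shared understory in which leaf size changes little with plant height. This amounts to partitioning of sleeping microhabitat, without establishing competition as its cause. Comparing individuals of overlapping body size would indicate how much size alone explains.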